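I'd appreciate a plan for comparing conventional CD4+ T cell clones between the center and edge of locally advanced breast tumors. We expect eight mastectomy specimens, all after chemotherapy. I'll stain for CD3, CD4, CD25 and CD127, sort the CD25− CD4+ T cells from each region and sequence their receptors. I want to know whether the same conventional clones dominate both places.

Split each region's sorted cells into two replicates before extraction, so that you can tell regional differences from sampling noise.

Subset identity becomes a problem in breast tumors when CD25+CD127+ cells are called conventional on CD127 alone. They can resemble activated regulatory T cells and share their clones, raising measured overlap between the subsets. Your CD25− gate already excludes them, whatever their origin, and CD25− CD4+ cells in these tumors have conventional transcriptomes. Your sort is right as it stands.

Digest both regions identically, use the same gates and check purity. Aim for similar cell inputs, prepare libraries with unique molecular identifiers and subsample to equal depth within each patient. Define clones by V gene, J gene and CDR3 nucleotide sequence.

Then calculate Morisita–Horn similarity, 2Σpᵢqᵢ / (Σpᵢ² + Σqᵢ²), where pᵢ and qᵢ are the frequencies of clone i in the two samples. This emphasizes the dominant clones. Compare center-to-edge similarity with similarity between replicates, and report a regional difference where it falls consistently below the replicate values.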